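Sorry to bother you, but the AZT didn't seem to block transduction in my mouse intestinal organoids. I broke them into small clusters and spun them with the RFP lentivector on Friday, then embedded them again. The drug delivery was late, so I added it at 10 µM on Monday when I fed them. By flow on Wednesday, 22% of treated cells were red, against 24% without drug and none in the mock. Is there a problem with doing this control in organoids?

The control works in organoids, but the AZT went in too late. It blocks reverse transcription, which is largely finished within a day of transduction. By Monday the vector had already integrated, and AZT does nothing to expression from an existing provirus, so 22% against 24% is what you'd expect. Your transduction is probably real, since carried-over RFP protein has usually faded by day five.

Next time, add 10 µM AZT at least two to four hours before breaking up the organoids, or the night before, so the cells can phosphorylate it to the active form. Keep it in the spin mix, any recovery incubation and the medium after embedding, and replace it at each feed until flow. The spin mix is the easy one to forget. Run mock, vector plus vehicle, vector plus AZT and AZT alone, ideally in duplicate, and read at day five again with a viability dye. You should lose the large majority of the red cells.

If the block is only partial, try 25 µM or less vector. If AZT slows organoid growth or still blocks poorly, switch to nevirapine at 5 to 10 µM, which needs no activation and works on standard HIV-1 vectors. Raltegravir at 1 to 10 µM is the better choice if you specifically want to show that expression depends on integration.

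Since the drug is new, include a couple of 293T wells with and without it. A block there but not in the organoids points to dosing, while failure in both makes the stock the first suspect. Freezing single-use aliquots at 10 mM will have it ready for the next run.

If you have any of Friday's organoids left, passage them two or three times. A steady red fraction, with whole red crypts or organoids appearing, is good evidence of stable transduction, so that experiment needn't go to waste.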